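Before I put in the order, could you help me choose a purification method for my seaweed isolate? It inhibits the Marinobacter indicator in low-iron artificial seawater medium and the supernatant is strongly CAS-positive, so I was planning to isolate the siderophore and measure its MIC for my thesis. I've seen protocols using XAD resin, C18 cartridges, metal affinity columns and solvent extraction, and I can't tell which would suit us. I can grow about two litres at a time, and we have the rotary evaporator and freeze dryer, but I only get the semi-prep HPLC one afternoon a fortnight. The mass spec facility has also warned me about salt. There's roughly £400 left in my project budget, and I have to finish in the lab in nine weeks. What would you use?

I'd use XAD-16 resin, which handles two litres cheaply and removes most salt. Before ordering, check that cell-free supernatant inhibits and whether 50 to 100 µM iron reverses that. The CAS signal and inhibition could come from different compounds, so follow both throughout.

1. Trial 100 ml first, then scale up. Shake supernatant with 20 g/l of methanol-washed, water-rinsed resin for four hours or overnight in the cold.
2. Wash with pure water until conductivity is low, then elute with about three bed volumes each of 50% and 100% methanol. Evaporate and freeze-dry.
3. Assay everything, including flow-through and a medium blank. If CAS and inhibition separate, follow inhibition.
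4. Clean the active material on a C18 cartridge with methanol steps, and send some for mass spec.
5. Run semi-prep HPLC with water and acetonitrile containing 0.1% formic acid, aiming for week four to leave spare sessions.

If activity doesn't bind, retry at pH 2 to 3. Ethyl acetate is better if a small trial extracts the activity, and C18 alone suits small volumes. I'd skip metal affinity, which could miss your inhibitor.

Reserve about half the budget for mass spec, and start pooling batches now, as MICs may take several milligrams. Use acid-washed glassware, and measure the MIC in low-iron medium with and without added iron.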